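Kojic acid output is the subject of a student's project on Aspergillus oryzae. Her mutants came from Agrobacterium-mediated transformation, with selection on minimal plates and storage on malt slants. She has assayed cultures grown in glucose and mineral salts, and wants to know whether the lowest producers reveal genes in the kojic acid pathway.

**Did selection exclude nutritional mutants?**

No. Neighboring bacteria and untransformed hyphae might have fed them, though that explanation remains untested.

**Why would a few matter?**

Nearly all would starve in her assay and score low, becoming concentrated among the hits.

**How should she check?**

She should purify hits from single spores on rich agar, exclude bacteria, and compare equal, washed inocula separately on rich, minimal and assay media, including the parent. If an added nutrient restores both growth and kojic acid, the hit is probably nutritional.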